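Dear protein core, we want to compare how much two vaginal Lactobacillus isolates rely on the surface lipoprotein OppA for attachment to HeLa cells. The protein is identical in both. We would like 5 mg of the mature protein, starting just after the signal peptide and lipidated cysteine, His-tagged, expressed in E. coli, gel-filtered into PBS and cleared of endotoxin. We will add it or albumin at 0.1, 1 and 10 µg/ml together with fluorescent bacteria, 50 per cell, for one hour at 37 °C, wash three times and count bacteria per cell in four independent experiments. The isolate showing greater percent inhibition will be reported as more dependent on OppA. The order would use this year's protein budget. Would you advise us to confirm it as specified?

The construct looks sensible to me. Omitting the lipidated cysteine should give soluble protein, gel filtration removes aggregates, and endotoxin clearance deals with the main contaminant of concern. Since the sequence is identical, one preparation is fair to both isolates. Your top dose, about 170 nM assuming a 60 kDa protein, might not saturate the HeLa sites, but weak inhibition would at least be visible in the results.

What could give you a clean but wrong ranking? Percent inhibition reflects dependence only if the added OppA acts by occupying sites on the HeLa cells. Yet it also spends an hour with the bacteria. Lactobacillus surface proteins of this kind are often basic and may associate with negatively charged cell walls even without a lipid anchor. Bound OppA could then bridge bacteria to cells or clump them, offsetting the inhibition. That would depend on each isolate's wall polymers and surface coat, which identical OppA sequences tell us nothing about. Two equally dependent isolates could thus show different inhibition. I don't know that this happens with yours, but albumin, being acidic, would not control for it, and four experiments would simply reproduce it.

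The cheap way to expose it is to pretreat each partner separately. Incubate each isolate with OppA or albumin, wash, and add it to untreated cells, alongside untreated bacteria on pretreated, washed cells. If treating the bacteria changes nothing and treating the cells reproduces the ranking from simultaneous addition, your interpretation is much safer.

That takes protein, but not 5 mg. Assuming triplicate 1 ml wells, your whole planned series uses under 0.3 mg.

I would therefore not confirm as specified. Order about 1 mg of the same construct and run the separate pretreatments first, holding back whatever budget that saves. I am fairly confident that simultaneous addition alone cannot establish which isolate depends more on OppA.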